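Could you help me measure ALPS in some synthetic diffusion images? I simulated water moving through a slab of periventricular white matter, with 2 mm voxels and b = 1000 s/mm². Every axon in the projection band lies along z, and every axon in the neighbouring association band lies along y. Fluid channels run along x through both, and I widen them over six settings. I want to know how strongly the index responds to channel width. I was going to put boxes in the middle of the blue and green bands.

A colour anisotropy map displays only the dominant diffusion direction in each voxel. In real white matter, a blue or green voxel can therefore conceal left–right axons, which raise Dxx and get mistaken for perivascular diffusion. Where that is possible, it helps to place regions after blacking out voxels whose middle eigenvalue is more than about 1.8 times the smallest.

Your axons all lie along z in one band and along y in the other, so none can supply that false signal. Extra diffusion along x comes from the channels you want to measure. Masking could even discard the voxels that respond most, since wider channels also raise the eigenvalue ratio. Go ahead with your central boxes.

1. Fit tensors in the same way at all six settings, and confirm that the gradient table uses the same axes as the slab.
2. On the ordinary colour map, centre a 2 × 2 voxel box in each band. Stay away from the shared border and outer edges, so that each box samples just one band.
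3. Reuse those coordinates at every setting, so that placement contributes nothing to the trend.
4. Extract mean Dxx and Dyy from the projection box, and mean Dxx and Dzz from the association box.
5. Calculate ALPS = (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).
6. Run a baseline without channels. If the axon packing is equivalent in both transverse directions, it should give a value close to 1.
7. Repeat each setting with fresh random seeds, and plot the mean index and its spread against channel width.

You can read that curve as the index's response to channel width in your model. It will not, by itself, show that the index measures glymphatic function in living people.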